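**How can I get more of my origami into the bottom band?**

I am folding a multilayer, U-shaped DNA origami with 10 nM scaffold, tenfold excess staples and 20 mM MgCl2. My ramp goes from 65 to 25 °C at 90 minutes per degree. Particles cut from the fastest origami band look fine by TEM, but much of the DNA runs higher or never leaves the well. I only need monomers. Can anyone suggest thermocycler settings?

**Best answer:** Gels like yours probably arise when structures finish folding early and then cling to one another during the remaining warm hours. Even multilayer objects can form within 1–4 hours across just a few degrees, so slowing down further is unlikely to help.

Find those degrees with time-resolved light scattering. Put fresh mixture in a fluorometer with temperature control, and match the excitation and detection wavelengths at about 350 nm. Denature at 65–67 °C, then record roughly 30 minutes per 1 °C downward step. Look for large gains in signal as staples bind. Don't substitute a melt or a quick cooling scan, since both misplace the window.

Now replace your ramp with 15 minutes at 67 °C followed by only the active temperatures. Hold each until its plateau, typically 10–30 minutes, or about an hour if the signal kept growing. Go directly to 4 °C afterward, because dropping the slow tail matters most.

The evidence is limited and scattering also detects clumps, so repeat your gel and TEM. If multimers persist, cut any remaining warm time below the window.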